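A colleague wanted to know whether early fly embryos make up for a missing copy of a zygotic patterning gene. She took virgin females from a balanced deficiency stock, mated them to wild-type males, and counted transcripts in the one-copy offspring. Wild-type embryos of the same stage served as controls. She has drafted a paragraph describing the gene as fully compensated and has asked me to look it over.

The claim is provisional, because her two groups had different mothers. A female lacking one copy of many genes may lay altered eggs that raise even zygotic transcription, so partial compensation can look complete. More embryos will not fix that. She should mate deficiency males to females of the control stock and repeat her original cross alongside. For each direction, she should divide the one-copy mean by the two-copy mean to get R, and calculate compensation as 2R − 1. If the directions disagree, she should report both and base her conclusion on the paternal deficiency.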